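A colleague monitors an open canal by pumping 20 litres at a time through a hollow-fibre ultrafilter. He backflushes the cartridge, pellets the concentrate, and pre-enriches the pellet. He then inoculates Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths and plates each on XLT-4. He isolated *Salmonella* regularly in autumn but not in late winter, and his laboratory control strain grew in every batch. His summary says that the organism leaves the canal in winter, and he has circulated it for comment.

A run of blank plates can arise in two ways. The concentrate may contain no culturable *Salmonella*, or the organism may be present in the pre-enrichment and then fail in both selective broths. With surface water, such failures can cluster over months and look just like a seasonal disappearance. Stress on the cells is a possible but untested reason, and his healthy control says nothing about losses of stressed cells.

His conclusion therefore needs a plate that bypasses RV and TT. I recommend this BSL-2 procedure for the coming year.

1. Pre-enrich the pellet in 100 mL buffered peptone water containing 40 mg/L novobiocin, with shaking, for 20–24 hours at 42°C.
2. Streak that culture directly onto XLT-4 when incubation ends. This is the essential change. Refrigerating it until the broth plates are read is a fallback, though cells may be lost.
3. The same day, add 0.1 mL to 10 mL RV and 1 mL to 10 mL TT. Incubate for 20–24 hours, with TT at 37°C and RV consistently at either 37°C or the standard 42°C.
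4. Optionally, incubate 0.1 mL on modified semisolid RV for 20–24 hours at 37°C.
5. Plate the broths and any spreading growth separately on XLT-4. Examine all XLT-4 plates after 24 and 48 hours at 37°C.
6. Purify as many as three suspect colonies for agglutination or PCR.
7. Accept any confirmed isolate as a positive, reserving "not detected" for samples negative by every route.

He should hold these routes fixed and calculate the monthly share of positives that both broths missed. That check matters because experience with this approach is slight, and the benefit may vary with ultrafiltration and incubation conditions. If direct plates fill the winter gap, the broths were failing. Meanwhile, his summary should say only that broth enrichment recovered no *Salmonella* in late winter.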